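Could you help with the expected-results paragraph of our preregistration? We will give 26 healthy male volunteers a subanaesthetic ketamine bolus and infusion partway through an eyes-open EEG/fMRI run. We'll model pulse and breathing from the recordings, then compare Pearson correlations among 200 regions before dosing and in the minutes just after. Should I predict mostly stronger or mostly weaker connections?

With that physiological model, expect mostly stronger ones. Remove noise components found by independent component analysis (ICA), however, and expect many more significant changes, most of them decreases. Your prediction could therefore succeed or fail on the cleaning alone. Ketamine probably introduces artefacts that mimic stronger coupling and that ICA reduces, though the discarded components may also hold neural activity.

I would register three analyses of the same scans, all with 24 motion terms and high-pass filtering at 0.01 Hz. The first is yours. The second adds the component time courses that FIX classifies as noise. The third swaps each of those for a phase-randomised version, regenerated until its correlation with the original is under 0.1.

Tally significant changes by sign. A shift unique to ICA means that the components' content matters, while a similar shift with the surrogates suggests nonspecific signal loss.

Predict increases for the first and third analyses and decreases for the second, and commit to reporting any such split as a direction that depends on preprocessing.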